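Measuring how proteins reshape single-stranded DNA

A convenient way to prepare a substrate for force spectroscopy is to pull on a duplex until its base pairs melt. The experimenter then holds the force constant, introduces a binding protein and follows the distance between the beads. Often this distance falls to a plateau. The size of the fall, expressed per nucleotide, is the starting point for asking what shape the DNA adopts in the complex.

An overstretched duplex usually still contains both strands, one taut and the other largely peeled and slack. A protein that joins them mechanically distributes the tension over two springs. Each extends less, although neither has been bent or wrapped. Mistaking this for compaction can inflate an estimate by an order of magnitude.

The analysis therefore begins by fitting bare single-stranded DNA to an extensible freely jointed chain, x(F). Complete coupling predicts a shortening of x(F) − x(F/2), about 0.05 nm/nt at 80 pN. Partial coupling gives less. The prediction requires one initially loaded strand and a retained complement, and does not cover base-paired S-DNA, which higher salt favors.

Next, the experiment is repeated with both beads attached to one strand and the other digested away. At equal force, buffer and occupancy, any shortening that disappears depended on the complement. Such evidence for coupling is indirect, and each protein needs its own test. Conformation is then inferred from the true single strand over a range of forces, since high tension suppresses real compaction.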